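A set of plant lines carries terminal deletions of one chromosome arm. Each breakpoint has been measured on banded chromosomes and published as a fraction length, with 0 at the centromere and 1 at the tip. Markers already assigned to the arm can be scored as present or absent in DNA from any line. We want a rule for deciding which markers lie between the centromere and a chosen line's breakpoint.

A clean break at b retains position x whenever x < b. Every line broken beyond b must therefore retain x too.

However, a broken chromosome can reacquire a distal fragment invisible to banding, as in wheat 4AL-13. Presence then means either proximal or on that fragment. Lines broken between b and the fragment separate these possibilities.

So call a marker proximal only when the boundary line and at least two less deleted lines, one broken just beyond b, are all positive. Since published breakpoints are provisional, order the lines to minimize violations of this nesting.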